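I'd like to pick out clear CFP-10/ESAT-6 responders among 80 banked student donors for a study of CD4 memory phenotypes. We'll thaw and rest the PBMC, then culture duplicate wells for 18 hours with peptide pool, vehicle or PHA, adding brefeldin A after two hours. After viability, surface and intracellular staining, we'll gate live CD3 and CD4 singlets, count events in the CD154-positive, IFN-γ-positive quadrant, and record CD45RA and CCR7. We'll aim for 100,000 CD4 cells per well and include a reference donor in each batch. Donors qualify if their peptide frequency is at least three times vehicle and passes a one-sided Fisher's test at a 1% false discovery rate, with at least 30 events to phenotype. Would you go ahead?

The main question is whether anything other than antigen recognition could put enough cells in that quadrant to qualify a donor. Spontaneous activation after thawing, or nonspecific antibody binding, should appear equally in the vehicle wells. Dead cells and doublets can look double positive, but your gates remove most of them, and requiring both CD154 and IFN-γ usually keeps background very low. Bystander activation would be peptide dependent and so escape the vehicle comparison, but brefeldin A at two hours leaves little time for cytokines to spread, so I consider it a small risk.

BCG vaccination would not explain a response, because the vaccine lacks both antigens. Exposure to Mycobacterium kansasii or M. marinum could, and the assay cannot separate that from tuberculosis infection. Those donors would still have memory cells recognising your peptides, however, which is what you are selecting for.

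Chance is also well covered. With 200,000 CD4 cells across duplicates, 30 events is 0.015%. Fisher's test with false discovery control guards against sparse counts, while the threefold rule excludes small but significant rises over a high background. In a donor who only just meets that ratio, about a third of the phenotyped events could be background, but the share falls quickly in stronger responders. PHA will expose preparations that are negative because they cannot respond, and the reference donor will reveal batch drift that might otherwise resemble a difference in CD45RA or CCR7. I cannot predict your yield, which may be modest if the students come from a low-incidence setting.

Yes, I would go ahead as written. Your controls and thresholds suit the job of finding clear responders.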